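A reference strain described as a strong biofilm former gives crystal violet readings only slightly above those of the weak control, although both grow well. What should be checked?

Check the growth conditions against those used to describe the strain first, because strong biofilm formation often depends on a particular medium and surface, and good growth doesn't guarantee it. Looking at the wells before and after washing will narrow things down: a film that disappears indicates handling, no film indicates conditions or the strain, and a dark film with a low reading indicates extraction or measurement.

1. Match the medium, temperature and time. Staphylococci often need TSB with 0.25 to 1% glucose, while many E. coli and Salmonella strains do better in salt-free LB at 25 to 30 °C. Start with a 1:100 dilution of an overnight culture, incubate without shaking, and sample at 24 and 48 hours.

2. Confirm the plate type. Tissue-culture-treated and untreated polystyrene can give very different results, so compare both if the original method doesn't specify.

3. Make the washing gentler. Thick films can lift off as a sheet, penalising the strong strain most. Pipette slowly against the wall, rinse two or three times, and fix at 60 °C for an hour before staining.

4. Review the staining and reading. Use 0.1% crystal violet for 15 minutes, rinse, then extract in 30% acetic acid for 15 to 30 minutes, with enough volume to cover any ring at the air interface. Read at 570 to 595 nm and subtract stained medium-only blanks. If both strains read high, dilute the extracts in case the reader is saturating. If you've been extracting with ethanol, look for purple in the drained wells, since some films hold back more dye than others, which could narrow the gap even with tight replicates. To check, elute the same wells of both strains and the blanks for an hour in the same volume of 10% acetic acid, and compare that fraction too.

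5. Go back to the original stocks. Repeated subculture can select poor biofilm formers, and a contaminated weak control can read too high. Streak both for purity and test several colonies.

One run comparing fresh and current cultures in the published and current media, with about six wells each, should separate most of these. If the fresh reference still fails under the published conditions, confirm its identity and get a replacement from a culture collection before relying on it as a positive control.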